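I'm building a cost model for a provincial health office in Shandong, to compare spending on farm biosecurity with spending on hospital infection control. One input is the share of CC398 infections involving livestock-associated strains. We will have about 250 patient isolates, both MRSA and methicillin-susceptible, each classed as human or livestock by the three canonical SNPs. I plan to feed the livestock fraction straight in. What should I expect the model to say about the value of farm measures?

Expect it to give farm measures little weight, possibly too little. Your input counts only the classic livestock lineage. Most Chinese livestock CC398 type as human, largely because they belong to a regional, mostly animal clade that the SNPs miss. Any patient isolates from that clade would be pooled with hospital strains. Its frequency among your patients has to be measured, so don't borrow a correction factor.

Fix the input first. Sequence the human-typed isolates, or a random sample of them. Place them in a recombination-masked tree with classic livestock references and regional animal and human genomes, including methicillin-susceptible ones. Map on host, scn, chp, sak and tet(L). An incomplete immune evasion cluster with tet(L) supports livestock association.

Then calculate the share as L + H × r, where L and H are the fractions with livestock and human calls, and r is the fraction of sequenced human calls in mostly animal clades. Membership does not establish animal exposure, so enter this as the lineage share and model the proportion preventable on farms as a separate parameter.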